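Dear Mina,

A hasty reader, seeing an RNA sequence splice just like a published neutral insert, would call it inactive. But the insert can contain an overlooked motif that suppresses a splice site, so both sequences may be suppressors.

Similarly, mouse fetuses lacking the gene Dio3 can weigh the same as their genetically normal littermates because the whole litter is delayed, possibly through altered hormone exposure. In both cases, matching an affected reference conceals an effect.

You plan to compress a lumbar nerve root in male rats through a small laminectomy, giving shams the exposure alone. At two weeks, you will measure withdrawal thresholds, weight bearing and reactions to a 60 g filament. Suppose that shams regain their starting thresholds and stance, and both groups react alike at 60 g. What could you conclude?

Your shams, like the insert and the littermates, may carry the very change you are seeking. You could conclude that compression adds nothing detectable, but "no hyperalgesia" might be wrong for both groups.

After sham spinal nerve ligation with transverse process removal, the operated-side paw can remain hyperalgesic at two weeks despite normal thresholds and weight bearing. Results conflict between laboratories, and your operation differs, so treat this as a suspicion to test. Add age-matched naive rats. Before surgery and at the endpoint, grade response intensity from 0 to 4 across filaments up to 100 g. Calculate the area under each curve beyond the preoperative threshold, and ask whether it grows more in shams than in naive rats.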